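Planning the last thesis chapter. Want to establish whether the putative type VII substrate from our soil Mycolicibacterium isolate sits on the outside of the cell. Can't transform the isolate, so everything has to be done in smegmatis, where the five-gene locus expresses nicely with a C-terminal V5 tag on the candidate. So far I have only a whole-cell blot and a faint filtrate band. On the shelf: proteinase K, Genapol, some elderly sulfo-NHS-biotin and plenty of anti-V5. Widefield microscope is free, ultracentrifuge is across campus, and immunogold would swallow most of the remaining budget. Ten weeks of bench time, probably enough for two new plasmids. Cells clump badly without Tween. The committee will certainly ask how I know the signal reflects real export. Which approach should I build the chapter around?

Build it around proteinase K shaving of intact cells, backed by Genapol extraction. Spend the plasmids on an export-negative mutant and a similarly sized, V5-tagged cytosolic control. Protection of both, while wild type is digested, answers the committee. If the locus has its own esx pair, delete both genes, since secretion-motif mutants can vanish from the filtrate yet remain Genapol-extractable. Otherwise, mutate the motif. Neither is guaranteed, so confirm the protein is present in cells but absent from extract and filtrate. Borrow an eccC knockout if possible.

Start with 0, 10 and 100 µg/mL for 30 minutes at 37 °C, stop with PMSF, and include sonicated cells to show that all three proteins are digestible. Quantify three biological replicates.

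Pilot with and without Tween while cloning, because it can strip surface proteins, and keep the filtrates. If shaving is inconclusive, try immunofluorescence on unpermeabilized cells. Skip immunogold and the probably hydrolyzed biotin reagent, and frame the conclusion as surface exposure in smegmatis.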